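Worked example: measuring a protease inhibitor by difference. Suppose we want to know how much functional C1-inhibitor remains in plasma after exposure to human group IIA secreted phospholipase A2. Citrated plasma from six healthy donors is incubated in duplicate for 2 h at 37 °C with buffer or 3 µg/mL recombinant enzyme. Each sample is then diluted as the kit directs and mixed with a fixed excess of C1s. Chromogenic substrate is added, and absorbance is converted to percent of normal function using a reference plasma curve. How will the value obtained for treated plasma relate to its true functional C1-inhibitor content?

Follow the inhibitor from the plasma onwards. During incubation it can stay active, be cleaved or become trapped in protease complexes. The last two are real losses of function, and the buffer control captures those caused by warming alone. Nothing is separated off, so no fraction is discarded, and dilution is matched by the reference curve. Surviving inhibitor then binds C1s covalently, one to one, while spent inhibitor stays unreactive. Other plasma inhibitors capture little C1s, so the remainder that generates colour reflects the functional inhibitor.

The phospholipase travels along too, and you might wonder whether it adds colour and mimics inhibitor loss. It would have to rival an appreciable fraction of the residual C1s activity. However, it hydrolyses phospholipid sn-2 esters at membrane surfaces, making a soluble peptide substrate a very poor target, and there is no evident reason for it to stimulate already active C1s. It also starts at roughly 0.2 µM, about a tenth of the inhibitor concentration, is then diluted, and has its required calcium restricted by citrate.

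You should expect the treated value to match the true functional C1-inhibitor content within ordinary assay error. More colour means less inhibitor, and a fall relative to the paired buffer sample represents a real loss of function.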